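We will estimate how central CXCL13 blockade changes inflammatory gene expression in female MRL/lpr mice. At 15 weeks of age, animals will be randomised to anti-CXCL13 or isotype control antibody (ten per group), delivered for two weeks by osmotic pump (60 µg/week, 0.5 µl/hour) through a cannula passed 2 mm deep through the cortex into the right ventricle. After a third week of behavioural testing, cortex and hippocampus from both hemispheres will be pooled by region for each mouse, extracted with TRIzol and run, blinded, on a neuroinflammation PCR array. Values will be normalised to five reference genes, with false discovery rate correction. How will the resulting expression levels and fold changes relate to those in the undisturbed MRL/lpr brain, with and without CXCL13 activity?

Let's list what touches this brain, starting with the cannula. It delivers antibody, but it also wounds the cortex, opens the blood-brain barrier and sits beside the hippocampus as a foreign body. Microglia and astrocytes react for weeks, expressing the very cytokine, complement and glial genes on our array. Pooling hemispheres dilutes that without removing it. Roughly, a transcript raised fiftyfold in 5% of the tissue rises over threefold overall.

Both groups get the wound, but we can't assume it cancels. If blockade lowers a disease signal from 4 to 2 and injury adds 4 to each, we measure 8 versus 6, so a halving becomes a 25% drop. Blockade could also alter leukocyte recruitment to the wound, producing an effect absent from intact brain.

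Next comes the infusate. The flow is small against CSF turnover, but concentrated IgG can engage microglial Fc receptors, and the isotype group shares that exposure. Finally, the pump runs out around the start of behavioural testing, so we sample after several days of antibody clearance, when suppression may be fading.

We should expect many inflammatory transcripts to be higher than in undisturbed MRL/lpr brain in both groups, especially in right cortex. Fold changes will validly describe blockade in cannulated mice after washout, but will probably be compressed for injury-responsive genes, and some may reflect altered wound responses. To get closer, we should process hemispheres separately, make the left our primary readout, add unoperated age-matched mice, and keep infusing until collection.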